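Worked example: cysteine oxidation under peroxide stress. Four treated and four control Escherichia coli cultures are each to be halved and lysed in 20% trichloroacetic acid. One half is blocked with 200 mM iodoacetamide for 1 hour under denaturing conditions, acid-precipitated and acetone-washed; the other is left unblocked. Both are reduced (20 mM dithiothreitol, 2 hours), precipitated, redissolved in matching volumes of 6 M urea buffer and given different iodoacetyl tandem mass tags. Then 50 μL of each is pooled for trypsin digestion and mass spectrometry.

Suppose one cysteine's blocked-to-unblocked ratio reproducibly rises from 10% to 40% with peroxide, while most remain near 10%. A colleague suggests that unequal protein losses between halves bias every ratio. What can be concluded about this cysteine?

The blocked half reports cysteines that were protected from iodoacetamide and then freed by dithiothreitol, while the unblocked half reports the total available after reduction. The obvious reading is therefore a rise in reversible oxidation from about 10% to 40%.

Could unequal losses produce that? Pooling equal volumes does carry any recovery difference into the ratios, but losing part of a pellet scales all of that sample's ratios together. To create this rise, relative recovery would have to shift fourfold, consistently and only in the peroxide cultures. The other cysteines would then also move towards 40%, yet they stay near 10%. A constant loss from the blocked half's extra precipitation would affect both conditions alike. For example, a 20% loss would make the true values 12.5% and 50%, leaving the fourfold change intact.

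The straightforward reading holds. Peroxide raises this cysteine's reversibly oxidised fraction about fourfold, from roughly 10% to 40%, marking it as peroxide-sensitive against a largely unchanged background.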